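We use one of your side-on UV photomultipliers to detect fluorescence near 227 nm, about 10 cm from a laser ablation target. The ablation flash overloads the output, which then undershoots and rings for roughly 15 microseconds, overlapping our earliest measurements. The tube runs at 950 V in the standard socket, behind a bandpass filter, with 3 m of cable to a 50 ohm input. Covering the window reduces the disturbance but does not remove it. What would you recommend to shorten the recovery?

You probably have two problems: optical overload from the flash, and electrical pickup from the laser, which would explain what remains with the window covered. To separate them, fire the laser with the tube covered and its high voltage off. Anything remaining is pickup. If the disturbance appears only with the voltage on, look for light entering through the side or base of the tube.

For pickup, use a grounded metal housing and short, double-shielded coaxial cable routed away from the Q-switch and flashlamp leads. Power the detection electronics from one outlet, separate from the laser, and add clamp-on ferrites to the signal and high-voltage cables. Reflections in 3 m of cable take only about 30 ns per round trip, so they are unlikely to explain 15 microseconds.

If you use a preamplifier, bypass it and connect directly to a DC-coupled 50 ohm oscilloscope input. Long undershoot often comes from amplifier saturation or AC coupling. If it disappears, use less gain or a DC-coupled amplifier with fast overload recovery.

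Next, reduce the flash. Image the fluorescence region onto a slit with a fused silica lens, and add a blackened tube so that the detector cannot see the target. Keep light near normal incidence on the filter, and check its blocking at the ablation wavelength and throughout the visible. Plasma emission within the passband will still get through, so baffling matters most.

Also try 750 to 800 V, which typically lowers the gain three to six times. If a large flash still depresses the gain afterward, check that the socket has capacitors across the last three dynode stages, typically about 10 nF each. Disconnect and discharge it before inspection.

If optical overload persists, use a gated socket that holds the tube off during the flash, allowing for its own switching transient. Subtracting an off-resonance trace removes repeatable residual ringing, but cannot correct lost gain, so verify recovery with a weak test light pulse at your earliest delay.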